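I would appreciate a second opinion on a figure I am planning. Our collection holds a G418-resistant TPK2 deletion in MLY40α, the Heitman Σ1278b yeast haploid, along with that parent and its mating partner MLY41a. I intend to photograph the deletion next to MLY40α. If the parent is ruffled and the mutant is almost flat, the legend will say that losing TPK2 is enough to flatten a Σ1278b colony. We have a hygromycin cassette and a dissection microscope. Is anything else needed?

Yes, you need to see the deletion in cells with working RIM15. In haploids of this lineage, loss of that gene turns the faint or invisible effect of deleting TPK2 into a clear loss of wrinkling, while doing little alone. MLY40α carries a premature RIM15 stop, so your figure would show what is effectively a double mutant.

1. Amplify and sequence RIM15 across position 1216 in the knockout and both parents. G is intact and T is the stop. Expect T in MLY40α and its knockout. Should both read G, this allele is not involved and your comparison can stay.
2. If either reads T, delete TPK2 with the G418 marker in verified MLY41a. Separately, replace RIM15 in MLY40α with the hygromycin marker, which also removes the stop allele.
3. Mate those two strains, sporulate the diploid and dissect tetrads.
4. Test the spore colonies on 200 mg/L G418 and on 300 mg/L hygromycin B, and determine their mating types. Those sensitive to hygromycin have intact RIM15.
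5. Collect haploids with neither deletion, each deletion alone and both deletions. Take them all from one mating type, because MATα itself reduces wrinkling in this lineage. Choosing MATα lets you include your original pair.
6. Grow them together on yeast extract and peptone agar containing 0.5% glucose, and photograph them on day six.
7. Compare the wrinkling lost through TPK2 deletion when RIM15 is present with that lost when it is absent.

Your original knockout need not match the new double deletion, since the enhancement in MLY40α is typically milder. The stop is its likely source, although another variant in that strain could play a part.

If the defect is the same with intact RIM15, keep your legend. If it shrinks, describe an interaction between the genes and present the intact-RIM15 pair as the effect of TPK2 alone.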